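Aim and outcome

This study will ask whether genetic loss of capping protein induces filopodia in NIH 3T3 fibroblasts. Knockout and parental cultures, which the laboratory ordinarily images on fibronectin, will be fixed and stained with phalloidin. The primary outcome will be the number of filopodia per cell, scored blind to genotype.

Planned comparisons

The genotype difference will be estimated separately on fibronectin and poly-L-lysine, with serum and plating time matched and all samples washed and fixed gently. Both surfaces are required because these knockouts form numerous filopodia on weakly adhesive substrates, whereas on fibronectin they accumulate stress fibers and focal adhesions and appear negative. Counts will not be pooled across surfaces, and a null result on fibronectin will not be read as failure to induce filopodia. A clear knockout excess on either substrate will be reported as induction, with the substrate named.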